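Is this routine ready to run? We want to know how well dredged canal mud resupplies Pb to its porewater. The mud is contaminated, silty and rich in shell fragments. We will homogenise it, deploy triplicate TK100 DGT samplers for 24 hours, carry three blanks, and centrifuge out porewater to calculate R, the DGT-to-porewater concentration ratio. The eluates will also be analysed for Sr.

Best answer: Not quite, because the collector can alter the chemistry of the material it touches. When retention on a solid depends on that chemistry, collecting a substance can also set more of it free, and blanks containing no solid will show nothing wrong.

Your resin sheds protons, and Pb sorption weakens as pH falls. R could therefore come out high, crediting the mud with a resupply it doesn't naturally have. The shells might seem to be a defence, but even calcareous soil can give about three times as much Pb by TK100 as by Chelex, and weakly buffered soil about ten times. Local acidification is probably responsible. Whether mud behaves likewise needs checking.

Add triplicate Chelex samplers to the same homogenised batch, for the same 24 hours at the same temperature. Calculate R separately for each resin, using its own elution recovery. Report native Pb resupply from Chelex, and read a clear TK100 excess as a sign of mobilisation, even if its R is below 1. Leave Sr with TK100, because Chelex badly under-reads it in carbonate-rich soils.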